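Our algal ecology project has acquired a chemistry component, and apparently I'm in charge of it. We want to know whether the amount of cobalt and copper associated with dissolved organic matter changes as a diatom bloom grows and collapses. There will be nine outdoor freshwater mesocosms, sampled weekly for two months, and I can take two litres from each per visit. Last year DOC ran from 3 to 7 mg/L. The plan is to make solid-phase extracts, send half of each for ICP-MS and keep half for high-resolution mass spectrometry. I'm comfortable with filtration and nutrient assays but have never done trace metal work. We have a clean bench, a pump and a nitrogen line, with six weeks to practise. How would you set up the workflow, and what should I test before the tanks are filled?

I'd use 1 g PPL cartridges at pH 2. Acid releases some bound metal, but in fresh water so much more organic matter is retained that cobalt and copper yields rise.

1. Soak plasticware in 10% hydrochloric acid, rinse with ultrapure water and work in the clean bench.
2. Filter at 0.2 µm that day, record pH and save DOC and dissolved metal subsamples. Acidify the rest to pH 2 with trace-metal-grade hydrochloric acid.
3. Clean cartridges with methanol, then 0.01 M hydrochloric acid. Load one litre at 10 mL/min.
4. Rinse with the same dilute acid, dry under nitrogen and elute with 10 mL methanol.
5. Freeze half. Dry the remainder completely, digest in nitric acid and dilute for ICP-MS.

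Practise on pond water, testing blanks (below 10% of sample signal), triplicates, breakthrough, cobalt detection and yields at pH 2 versus natural pH. Report results as metal extractable by PPL at pH 2. If you want intact complexes for mass spectrometry, also extract an unacidified portion, remembering that blooms raise pH and can shift its recovery. Budget for 72 samples plus weekly blanks and duplicates.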